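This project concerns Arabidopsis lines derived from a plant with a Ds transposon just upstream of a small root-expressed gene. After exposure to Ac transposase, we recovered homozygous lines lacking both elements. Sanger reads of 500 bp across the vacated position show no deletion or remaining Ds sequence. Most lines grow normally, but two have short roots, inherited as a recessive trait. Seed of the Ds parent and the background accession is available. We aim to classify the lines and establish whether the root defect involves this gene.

**Rationale.** Classification will wait until the entire locus has been compared with the Ds parent. After P-element excision in Drosophila, indels of only a few bases can be present 1–2 kb from an intact insertion site. Our existing reads would miss an equivalent change, leading us to dismiss a useful allele. The fly evidence is limited and may not extend to Ds, so we will check our own material directly.

**Sequencing.** The work will proceed in five steps.

1. We will extract leaf DNA from both short-rooted lines, the normal excision lines, the Ds parent and the background accession.
2. We will design overlapping amplicons spanning at least 2 kb on either side of the vacated position, and farther as needed to include the promoter and full transcript.
3. We will sequence all amplicons regardless of band size. This step is essential, as a routine gel cannot resolve a difference of a few bases.
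4. We will align each line with the parent and the other lines. The published assembly alone cannot show which differences predate excision.
5. We will retain every mutant-specific change, coding or otherwise, and verify it in an independent amplification.

**Gene assignment.** Each short-rooted line will be crossed to independent mutants of the gene, mutants of adjacent genes and a spanning deletion if one exists. Failure to complement the gene's null alleles or the deletion will implicate the locus, while complementation will favor a cause elsewhere. We will test rescue with a genomic transgene and measure expression of the gene and its neighbors. Rescue identifies the gene without proving a specific indel causal, and unchanged expression does not rule out a lesion.

**Reporting.** If the defect maps to the locus but no variant appears, sequencing will extend outward to seek regulatory changes. Until then, lines will be listed as having lost Ds, with flanks unsequenced and the root defect unexplained.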